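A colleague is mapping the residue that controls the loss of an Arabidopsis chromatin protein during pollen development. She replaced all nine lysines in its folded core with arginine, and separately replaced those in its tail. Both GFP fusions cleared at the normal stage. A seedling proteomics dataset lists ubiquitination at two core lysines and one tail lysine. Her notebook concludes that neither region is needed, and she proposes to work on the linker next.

Her conclusion goes beyond what these constructs can show. It assumes that a stabilizing substitution still works when eight others surround it. Those others can cancel its effect, perhaps by loosening the fold so that the protein is removed another way. Arginine preserves charge, but it is not always harmless. Evidence for such masking is narrow and its mechanism unproven, so the core is simply still a candidate. I would check it as follows.

1. Put the three ubiquitinated lysines first. Seedling evidence is a better guide than conservation or surface exposure, even for a question about pollen.
2. Make each single mutant and the triple mutant on the wild-type background. This matters most, because it tests the core sites with few accompanying changes. Restoring sites to a lysine-free protein would risk the same problem as before.
3. Use inducible expression, since a stabilized variant could abort the pollen she needs to see.
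4. Measure brightness against wild type before clearance starts and in cells that normally retain the protein. Include the original core mutant. If it is already faint, its later absence says very little. If it is bright, masking remains possible.
5. Record the fraction of stage-matched cells with signal separately for each independent line, and distrust persistence confined to a few lines.
6. If the triple persists, compare the suspected site alone with the other two together. Persistence with only the former localizes the effect. If no single works, try pairs to test redundancy.
7. Confirm normal localization, and use photobleaching recovery to check that the mutant does not merely bind chromatin more tightly.

A site that passes these tests controls removal. Calling it a ubiquitin acceptor in pollen would still take direct biochemical evidence.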